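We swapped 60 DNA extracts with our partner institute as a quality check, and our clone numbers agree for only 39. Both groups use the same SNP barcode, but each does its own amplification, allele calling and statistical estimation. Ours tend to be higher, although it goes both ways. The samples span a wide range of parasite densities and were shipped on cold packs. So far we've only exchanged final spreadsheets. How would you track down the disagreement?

Start by swapping the per-SNP calls and raw signals, and run both datasets through both pipelines before repeating any bench work. My best bet is that you call mixed SNPs more readily than they do, with random dropout in weak samples explaining why it goes both ways.

First confirm sample identity by comparing barcodes, since opposite homozygous calls at many SNPs suggest a swap or a coding difference. Then apply one calling rule and one estimator to both sets of raw data, changing one step at a time. The step at which the 21 disagreements shrink is your main source. I'd consider the causes in this order:

- Calling thresholds may differ. You would have extra mixed calls with weak minor signals, even at high density. Set a shared threshold from single-strain controls, which should show essentially no mixed calls.
- Estimation may differ, in which case identical calls give different clone numbers. Match the software version, error settings, missing-data coding and allele frequencies. Frequencies estimated from these 60 alone can give different answers from those based on a full cohort. If you use THE REAL McCOIL's categorical method, also agree a locally realistic ceiling (maxCOI) and a starting value within it, since at low transmission a generous ceiling occasionally gives high counts to samples with no mixed calls.
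- Low template may be causing dropout. Disagreements would cluster at high Ct, and your own replicates would disagree too. Agree a minimum input and run weak samples in duplicate.
- DNA may have deteriorated in transit. The receiving lab would see more failures and later Ct values than the sender. This is less likely on cold packs, but fresh aliquots on dry ice would settle it.

If the raw signals still differ, have both labs blindly run about 12 discordant and six concordant extracts in duplicate, with blanks, two single strains and mixtures at 50:50, 80:20 and 95:5. That exposes contamination or amplification differences and shows how well each lab agrees with itself.

Don't expect 60 out of 60, because barcodes separate one clone from several much better than three from four. If only the higher counts remain discordant, use monoclonal versus polyclonal for joint analyses.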